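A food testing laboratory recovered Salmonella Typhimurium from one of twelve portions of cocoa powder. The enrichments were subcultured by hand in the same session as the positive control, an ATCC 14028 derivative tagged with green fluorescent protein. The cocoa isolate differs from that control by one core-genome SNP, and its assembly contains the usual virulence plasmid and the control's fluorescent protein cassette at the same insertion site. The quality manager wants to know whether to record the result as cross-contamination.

The cocoa isolate carries the control's engineered cassette, and following its inheritance leads to the answer.

A control strain's descendants can reach a plate by two routes. They can be transferred at the bench, or they can arrive in the sample, because the ATCC 14028 lineage also occurs in livestock, produce and rivers. Either route can leave the core genome unchanged. With an untagged isolate, a distance of one SNP would therefore leave the origin open.

The cassette, however, was inserted in a laboratory and passed down to the tagged strain's offspring. The lineage's field members are not known to carry such constructs. Finding the same cassette at the same site identifies the isolate as a descendant of the tagged control, and the shared manual session supplies a route into the enrichment.

The ordinary reading is right, so record cross-contamination. Invalidate the affected run, clean the work area, review how the control is transferred, and test fresh portions of cocoa separately from it. Decide on the lot from that valid repeat test.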